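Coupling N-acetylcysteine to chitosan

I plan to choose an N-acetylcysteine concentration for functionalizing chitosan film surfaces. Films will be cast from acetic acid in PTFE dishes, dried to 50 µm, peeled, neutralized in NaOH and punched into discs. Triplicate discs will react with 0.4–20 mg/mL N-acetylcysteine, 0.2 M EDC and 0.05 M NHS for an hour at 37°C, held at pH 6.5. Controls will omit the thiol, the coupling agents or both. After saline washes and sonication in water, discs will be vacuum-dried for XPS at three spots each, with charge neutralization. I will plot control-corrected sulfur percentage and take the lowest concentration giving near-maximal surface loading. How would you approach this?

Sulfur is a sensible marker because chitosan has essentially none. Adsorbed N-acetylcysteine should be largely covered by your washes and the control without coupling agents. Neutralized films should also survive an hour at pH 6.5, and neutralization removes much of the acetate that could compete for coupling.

What would have to be true for the highest sulfur reading to point to the wrong concentration? The thiol would need somewhere to accumulate other than the polymer. With a chitosan layer only nanometres thick on gold, it can bind the metal while the coating is lost, so film integrity must be established before sulfur means anything. Your films are free-standing and 50 µm thick. There is no metal to bind and no interface to detach from, and XPS, which samples roughly the outer 10 nm, will see only the chitosan surface and what it carries.

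Total sulfur does not distinguish free thiols from capped or oxidized ones, but you are ranking surface loading, and each attached molecule contributes one sulfur atom in any of those forms. Your series reaches about 120 mM against 200 mM EDC, so the coupling agent starts in excess throughout. Replicate discs and spots will expose uneven grafting.

I would go ahead as you describe. Plot control-corrected sulfur with its scatter between discs, and choose the lowest concentration giving near-maximal loading.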